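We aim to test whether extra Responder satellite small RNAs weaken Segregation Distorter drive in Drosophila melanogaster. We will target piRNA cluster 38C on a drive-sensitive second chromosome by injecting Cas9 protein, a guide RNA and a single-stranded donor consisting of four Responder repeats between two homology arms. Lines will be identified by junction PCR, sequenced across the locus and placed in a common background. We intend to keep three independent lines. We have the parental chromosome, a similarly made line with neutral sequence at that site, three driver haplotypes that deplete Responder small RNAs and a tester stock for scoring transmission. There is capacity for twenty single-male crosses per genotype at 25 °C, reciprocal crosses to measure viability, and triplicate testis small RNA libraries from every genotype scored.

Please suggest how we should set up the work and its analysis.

The comparison depends on the edited chromosomes differing from their parent only at 38C. Collapse of the four repeats during repair would be caught by sequencing across the locus, and disruption of the cluster is covered by the neutral insertion. The insert could become a drive target itself, but four repeats should add little beside the hundreds on a sensitive chromosome. Its transcripts might never become small RNAs in testes, or the drivers might deplete those too, but your libraries from every genotype will show whether abundance actually rises.

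Less well covered is what happens to the native Responder array. The donor is homologous to that satellite as well as to 38C and might engage it during repair. The array could also contract by unequal exchange as lines are established, or occasionally be replaced by recombination during backcrossing, despite tight linkage. Each line then preserves whichever array its founder carried. Because sensitivity tracks repeat number, a smaller array would weaken drive and look exactly like rescue, while the 38C sequence remained perfect. I would not expect this in most lines, and three independent ones help, but it could explain a single striking line or affect several through a shared backcross stock.

I would proceed, adding a measurement of Responder copy number by quantitative PCR in the three finished lines, the neutral line and the parent, and replacing any line that has shifted. Cross all five to each driver in the same direction, with the sensitive chromosome coming from the mother, and score twenty males per genotype at 25 °C. Analyze driver transmission with an overdispersed binomial model, corrected for viability from the reciprocal crosses, with males nested within lines and the neutral insertion as the main comparator. Consistently lower transmission with unchanged arrays and increased Responder small RNAs would support your hypothesis. Unchanged drive counts against it only where those RNAs were substantially restored in driver-bearing testes.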